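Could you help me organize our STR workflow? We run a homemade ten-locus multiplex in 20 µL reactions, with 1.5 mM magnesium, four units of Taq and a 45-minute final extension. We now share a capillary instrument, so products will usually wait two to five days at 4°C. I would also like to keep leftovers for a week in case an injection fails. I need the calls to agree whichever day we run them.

Your priority is to inactivate Taq before the wait. At 4°C it can still extend the normal A-tailed allele, N, by another untemplated base. Within a week, sensitive loci may show an N+1 peak up to about a third as tall as N, and it can eventually supplant N.

1. Directly after cycling, add EDTA to about 3 mM to bind your magnesium. Prompt freezing at −20°C or three volumes of formamide are alternatives. Protection beyond roughly six to ten days is unverified.
2. Book one same-day injection as your baseline. A fully shifted peak looks normal without it.
3. Keep treated and untreated portions of that batch, and size them on days two, five and seven. Track H(N+1)/[H(N) + H(N+1)], where H is peak height. Growth only without treatment implicates the enzyme. This check matters because the evidence covers few assays.
4. Reduce Taq and the final extension to the least that eliminates the untailed N−1 peak, since both feed N+1.
5. For troublesome loci, examine the unlabeled primer's 5′ end. Risk runs G ≥ A > C > T, though that alone is not predictive, and removing an adenylation tail may help.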